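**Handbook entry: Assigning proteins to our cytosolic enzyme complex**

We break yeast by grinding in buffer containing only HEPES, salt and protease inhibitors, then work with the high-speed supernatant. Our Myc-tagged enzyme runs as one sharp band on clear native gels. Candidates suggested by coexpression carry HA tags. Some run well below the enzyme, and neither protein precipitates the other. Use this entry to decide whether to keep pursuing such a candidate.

A native band shows only the subunits that survived sample preparation. With membrane complexes, detergent can pull off one member and leave the others assembled, so a missing band calls for a detergent dilution series before exclusion or retagging. Our complex is soluble and never meets detergent. There is nothing to titrate, and the ordinary reading applies.

1. Confirm on a denaturing blot that both proteins are full length and present in the supernatant. A negative result means little if the candidate was degraded or left in the pellet.

2. Run candidate and enzyme on the same native gel and probe for both tags. Adjacent lanes let you compare positions without relying on approximate size markers.

3. Include extract lacking each tag. Any band that also appears there is antibody background and should be ignored.

4. Review the precipitations in both directions, with their negative controls. Load about 1% of the input, 3–10% of the eluate to show capture, and the rest to look for the partner. This gives a weak partner a fair chance of detection. Specific recovery in even one direction would be a reason to keep the candidate.

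5. Repeat with a fresh culture, so that the decision does not depend on one extract.

6. Drop the candidate if it again runs separately and neither precipitation recovers a partner. Record that it is not a detectable stable subunit under these conditions. This wording matters because the assays can miss transient contacts.

How well complexes survive handling varies from lab to lab, so check your preparation by carrying an established subunit through the same steps. If it stays with the enzyme, accept the negative result and move to the next candidate.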